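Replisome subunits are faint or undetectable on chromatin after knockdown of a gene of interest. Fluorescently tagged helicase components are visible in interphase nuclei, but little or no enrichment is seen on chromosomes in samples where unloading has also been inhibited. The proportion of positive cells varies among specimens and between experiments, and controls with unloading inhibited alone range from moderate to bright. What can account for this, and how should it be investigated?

The likeliest explanation is that the knockdown reduces assembly of the CMG helicase, with uneven depletion accounting for the variability. Blocking unloading can only preserve helicase that has been built, and interphase nuclear fluorescence largely reflects soluble protein. However, the variable controls mean that a weak unloading block must be excluded first.

- If assembly is impaired, chromatin signal should also fall during S phase without any unloading block. Test this by extracting soluble protein or fractionating chromatin, and check for reduced EdU incorporation. Loss of bound MCM2-7 points to licensing, whereas normal MCM with little CDC45 and GINS points to assembly.
- The unloading block may be weaker in the double treatment, particularly if two RNAi reagents are mixed. Keep its dose constant by balancing controls with non-targeting RNAi, and measure depletion of both targets. A mutant, degron or inhibitor avoids the competition.
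- CMG may assemble but fail to activate. This also reduces EdU incorporation, and in C. elegans embryos it can leave little CMG on mitotic chromosomes despite the unloading block. In that system, omit the block and film from the end of meiosis II, when either defect delays decondensation. GINS is absent from those chromosomes if assembly fails, but persists with CDC45 if activation fails.
- Cells may be scored at different stages, because replication defects delay the cycle. Use a histone marker and compare at a fixed point, such as metaphase.
- There may be less tagged protein, or the signal may be near the detection limit. Quantify total nuclear fluorescence with fixed settings, since visible nuclei can still be substantially dimmer.

I would start with one experiment containing untreated cells, each single treatment, the double treatment, and a known assembly factor such as CDC45 depleted alongside the unloading block. Include an unrelated expressed gene as a second knockdown too. If that also removes the signal, competition is the likely problem.

Measure background-subtracted intensity within a histone-defined mask rather than calling cells positive or negative, since thresholds exaggerate small shifts. Normalise to the same day's unloading-only control across at least three independent experiments.

If the loss persists with a verified block, confirm it with a second reagent or an RNAi-resistant rescue, and check S phase chromatin before calling it an assembly defect. Should imaging remain marginal, immunoprecipitate GINS from nuclease-treated S phase extracts and blot for MCM and CDC45 to measure assembly directly.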